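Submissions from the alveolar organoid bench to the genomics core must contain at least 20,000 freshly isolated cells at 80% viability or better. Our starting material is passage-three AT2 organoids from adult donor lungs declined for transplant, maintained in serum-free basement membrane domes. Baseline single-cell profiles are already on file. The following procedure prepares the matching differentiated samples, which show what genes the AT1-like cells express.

1. Treat ten-day cultures for seven days with a LATS inhibitor (starting dose, 10 µM TRULI) in otherwise unchanged expansion medium. AGER appears without omitting Wnt activators or growth factors. Omitting them during treatment, as is conventional, risks sickly, compact organoids whose cells rupture during harvest.
2. Reserve thirty minutes for warm TrypLE digestion, because treated organoids still separate slowly. Triturate and inspect every four minutes, stopping at mostly single cells.
3. Count viable cells before submitting, as no particular viability is assured.
4. Annotate by AGER and SFTPC, because the sample will contain AT2 cells and predominantly transitional AT1-like cells.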